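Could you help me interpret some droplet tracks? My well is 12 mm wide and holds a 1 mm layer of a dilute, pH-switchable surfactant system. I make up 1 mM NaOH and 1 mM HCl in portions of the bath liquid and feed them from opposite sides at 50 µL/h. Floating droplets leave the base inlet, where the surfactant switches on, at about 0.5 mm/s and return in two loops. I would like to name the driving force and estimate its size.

Molar acid and base can stir a layer like this without surfactant, possibly through their density differences. Your feeds are only 1 mM and made in bath liquid, so buoyancy and pumping each offer around a micrometre per second, far below your speed. Go ahead and read the motion as surfactant-driven Marangoni flow. Measure the outward surface speed U and use Δγ ≈ 4μLU/h, with viscosity μ, width L and depth h. Your figures give roughly 0.02 mN/m, which you should report as an order-of-magnitude estimate of the tension difference.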